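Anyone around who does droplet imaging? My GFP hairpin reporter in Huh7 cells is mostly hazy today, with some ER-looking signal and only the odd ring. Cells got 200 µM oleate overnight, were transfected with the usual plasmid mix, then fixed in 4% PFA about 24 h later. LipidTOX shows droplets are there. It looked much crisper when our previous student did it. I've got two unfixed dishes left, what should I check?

My best bet is overexpression, which leaves excess hairpin in the ER. Order may matter too, since many hairpins load best onto droplets as they form.

Image one dish live with LipidTOX, concentrating on dim cells. Rings only in those point to expression level. If rings are widespread live, suspect fixation: use fresh methanol-free PFA for 10 to 15 minutes, without detergent or hardening mountant. Give the second dish fresh BSA-complexed oleate for 3 to 4 hours, and look for rings on new, small droplets.

Next time, use a quarter of the reporter DNA, topped up with empty vector, and add oleate about 6 hours after transfection. If it stays hazy, especially with nuclear GFP, sequence the plasmid and compare with the previous student's stock and protocol.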